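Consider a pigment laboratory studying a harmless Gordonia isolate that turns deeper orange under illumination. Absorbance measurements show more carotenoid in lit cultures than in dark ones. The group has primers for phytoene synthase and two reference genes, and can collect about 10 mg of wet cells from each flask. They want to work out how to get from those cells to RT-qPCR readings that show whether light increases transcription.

Work backwards from the reading. A Cq reflects the number of amplifiable templates, which is approximately

N = T × L × I × R + D.

Here T is the number of transcripts in the cells, L the fraction released, I the fraction left intact, R the fraction recovered and copied, and D contaminating DNA. Because the fractions multiply, all must be adequate together.

Gordonia's mycolic acid envelope limits L. Pounding with steel beads tends to sacrifice I, probably by shearing, so extra force solves nothing. Lysozyme cuts peptidoglycan without shear, but a large excess is needed. Negatively charged surface polymers may trap the positively charged enzyme, though that explanation is untested.

The first step is therefore to remove all liquid from the 10 mg pellet and **digest it in 100 µL of 40 mg/mL lysozyme at 37 °C for an hour**. Adding detergent gains nothing. Only dense, fat-grown clumps need prior washes, with 500 µL each of 0.1% Tween 80 and then 0.5% NaCl.

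Next, preserve I and R by adding a silica kit's lysis buffer and completing its column procedure. This choice is empirical: the column nearly always delivers intact RNA, while TRIzol after digestion generally does not. Confirm a 23S:16S ratio around 1.5 without smearing, A260/280 over 1.8 and A260/230 of 2.0 or more.

Eliminate D with DNase, checking by omitting reverse transcriptase.

T itself might change during digestion, by an unknown amount. A slight or brief light response therefore needs comparison with cells stabilized at harvest.

Finally, estimate the chance p of a usable extraction from a pilot. Among four independent cultures, all succeed with probability p⁴ and exactly three with probability 4p³(1 − p). The sum is about 0.95 when p is 0.9, so grow four per condition, or five when p is around 0.8.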